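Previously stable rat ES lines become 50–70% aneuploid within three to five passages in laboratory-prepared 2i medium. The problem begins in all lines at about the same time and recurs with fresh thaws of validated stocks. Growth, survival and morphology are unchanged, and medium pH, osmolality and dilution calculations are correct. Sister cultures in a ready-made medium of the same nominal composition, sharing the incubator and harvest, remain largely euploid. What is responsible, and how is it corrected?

A faulty component of the homemade medium is responsible, most likely the CHIR99021, especially if its supplier changed, although only a swap test will confirm it. I would suspect these in order:

- CHIR99021 from a different source can cause this pattern despite comparable stated purity. Related impurities may add to GSK3 inhibition and disturb chromosome segregation, though that mechanism is unproven. Return to a proven supplier and, ideally, lot.
- The CHIR99021 stock may be too concentrated, since correct dilution arithmetic cannot reveal a weighing or reconstitution error. Remake it in fresh DMSO.
- The PD0325901 stock may be too concentrated or impure, and strong MEK inhibition can also destabilise ES karyotypes. Replace it likewise.
- An N2, B27 or albumin lot may be poor or degraded. Substitute a proven lot.

Check which supplier, stock or lot changed just before onset, and compare the amount on each vial with the solvent actually added. HPLC or LC-MS against a reference checks inhibitor concentration and reveals extra compounds, but cannot replace karyotyping.

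Then split a validated thaw between homemade base with both current inhibitors, each replaced singly from a proven source, and both replaced, keeping a ready-made control. Count about 55 spreads per condition after five passages. If new inhibitors don't help, swap the supplements, followed by the LIF and basal media.

Meanwhile, restart unexposed stocks in ready-made medium. Discard affected cultures and anything banked from them, because the aneuploidy will not reverse. Before exposing working stocks, qualify future suppliers and lots by karyotyping split cultures after at least three passages, since growth and appearance miss this fault.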